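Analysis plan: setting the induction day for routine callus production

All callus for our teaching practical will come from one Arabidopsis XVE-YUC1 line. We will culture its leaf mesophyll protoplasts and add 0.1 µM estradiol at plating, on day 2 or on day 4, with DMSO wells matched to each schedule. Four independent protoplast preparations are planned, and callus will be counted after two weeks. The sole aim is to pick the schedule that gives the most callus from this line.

The analysis will compare schedules within the line.

Wild type would be needed if we were asking whether YUC1 improves callus formation. Uninduced XVE-YUC1 protoplasts can already form callus more often than wild type, and a comparison with their own vehicle wells hides that gain. Here, however, the line is fixed and only its schedule is being chosen. Every treatment shares the same baseline, so the ranking is valid whether or not that baseline is raised, and whatever might have raised it.

Each preparation will be divided among all treatments at the same cell density, with the same final DMSO concentration. For every well, we will divide the number of calli on day 14 by the number of protoplasts plated. We will average replicate wells within each preparation and compare schedules using preparation as a block. Since a later addition also means a shorter exposure, results will be reported for each schedule as a whole.

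We will proceed without wild-type wells and adopt the schedule with the highest mean callus frequency.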